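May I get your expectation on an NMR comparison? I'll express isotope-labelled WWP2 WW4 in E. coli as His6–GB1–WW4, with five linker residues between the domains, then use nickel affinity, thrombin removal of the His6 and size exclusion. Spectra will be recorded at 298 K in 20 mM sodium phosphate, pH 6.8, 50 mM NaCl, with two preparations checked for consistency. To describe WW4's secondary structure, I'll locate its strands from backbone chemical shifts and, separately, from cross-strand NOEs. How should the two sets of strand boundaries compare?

Backbone chemical shifts mainly report local torsion angles. In a β-strand, Cα and carbonyl resonances move upfield of their random-coil values, while Cβ and Hα move downfield. Cross-strand NOEs report which protons lie within roughly 5 Å, so they identify residues that are actually paired. In the middle of a sheet, residues are both extended and paired, and the methods agree. At the ends, a residue can remain extended after losing its partner, or fray enough to weaken its NOEs.

A WW domain is a small, three-stranded antiparallel sheet, so I'd look for three short runs of strand-like shifts, with NOEs linking the middle strand to each of the others. Its aromatic rings can perturb individual proton shifts, which makes the consensus across nuclei more useful than Hα alone.

GB1 remains attached after thrombin cleavage, so could it distort the fold? It would have to bind WW4 strongly enough to rearrange the strand pairing. GB1 is a stable, highly soluble domain that folds independently, which is why it is routinely left on for NMR. Five linker residues give the domains some freedom, and nothing about your mild buffer or temperature suggests such an interaction. Small shift changes beside the junction are plausible, but they would be unlikely to move the strands. Both measurements also come from the same fusion, so the tag gives them no reason to disagree.

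I'd expect the two methods to identify the same three strands, with boundaries matching to within about one or two residues in both preparations. The central strand should be best defined, with small differences most likely beside the turns and in the short third strand. Report the shared residues as the strand cores, and use the NOEs to establish their register.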